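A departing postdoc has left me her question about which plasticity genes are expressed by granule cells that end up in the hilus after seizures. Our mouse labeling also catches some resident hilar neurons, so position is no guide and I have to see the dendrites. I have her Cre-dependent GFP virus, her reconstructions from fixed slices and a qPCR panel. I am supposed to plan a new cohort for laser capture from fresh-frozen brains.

These expression values will come from cells that have been frozen, cut, thawed onto glass, dried and dehydrated before I ever choose one. Freezing and thawing damage their membranes, and cytosolic GFP is gone within seconds to minutes, probably by leakage. Her reconstructions look good because that tissue was fixed.

So the decision that counts is the construct. Farnesylated GFP won't survive processing either, and glowing nuclei tell me nothing about shape. A fluorophore attached directly to a multipass membrane protein stays visible in both soma and dendrites. I'll order Cre-dependent eNpHR3.0-YFP and read the map to rule out a 2A or IRES between the two parts.

Could I keep her virus? For somata alone, I'd pilot it by embedding fresh, barely warming sections onto precooled slides, keeping them frozen, then hurrying through 70%, 95% and 100% ethanol and xylene. Whether dendrites show that way is unknown, so I'm switching.

My working order will be as follows.

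1. I'll titrate to about 10% labeling, since crowded dendrites blur together.
2. I'll rehearse everything unfixed on our slides and scope, because the evidence for retention is only qualitative.
3. I'll give 10–12 µm sections five minutes to air-dry. Just before capture, they get 30 seconds each in 75%, 95% and 100% ethanol, then one minute in xylene.
4. I'll judge dendrites at about 40× and lift the somata before they fade.
5. I'll lyse each batch within about an hour and pool 100–300 somata on one column. At roughly 2–3 pg each, the RNA needs low-input amplification before qPCR.
6. I'll collect dark neighbors separately, hoping for about tenfold more reporter mRNA in my targets, and confirm granule cell markers. Overlapping somata will cause some contamination.
7. I'll assess RNA integrity on several thousand cells, because my samples will be too small.

Finally, this anchor is a working pump, so I should consider whether it could shift our plasticity genes.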